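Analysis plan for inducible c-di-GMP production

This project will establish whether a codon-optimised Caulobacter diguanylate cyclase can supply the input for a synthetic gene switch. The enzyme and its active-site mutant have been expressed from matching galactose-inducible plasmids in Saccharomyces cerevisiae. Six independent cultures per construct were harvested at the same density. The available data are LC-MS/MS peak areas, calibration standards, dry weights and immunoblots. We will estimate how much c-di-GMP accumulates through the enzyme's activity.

The customary comparison takes the mutant as background, which can fail in bacterial deletion strains. Leftover sources, including pseudogenes with catalytic domains past premature stops, may sustain near-wild-type pools that dead enzyme renders undetectable. Support is mixed, so bacterial work should check against empty vector.

Baker's yeast has no known diguanylate cyclases to leave behind, so we will keep the customary comparison. We will calibrate peak areas, normalise to dry weight and report active minus mutant with its uncertainty. Nondetects will be treated as upper bounds at the stated detection limit.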